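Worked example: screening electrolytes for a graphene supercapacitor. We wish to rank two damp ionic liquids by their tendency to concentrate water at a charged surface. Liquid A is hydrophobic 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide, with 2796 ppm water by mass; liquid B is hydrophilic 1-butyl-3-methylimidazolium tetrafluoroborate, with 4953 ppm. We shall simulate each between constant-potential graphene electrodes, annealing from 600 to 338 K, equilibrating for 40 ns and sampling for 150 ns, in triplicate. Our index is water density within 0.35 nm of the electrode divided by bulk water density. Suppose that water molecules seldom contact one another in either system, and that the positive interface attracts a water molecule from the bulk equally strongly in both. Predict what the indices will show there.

Suppose the ranking came out wrong even though all three runs agreed. The first thing I would suspect is the unequal water loading, because replicates would share any error it caused. Dividing by bulk density removes that difference only if interfacial water rises in proportion to bulk water, which can fail through clustering or through saturation of adsorption sites.

Your premise that water molecules seldom meet excludes significant clustering. As for saturation, the loadings correspond to roughly 0.2 M in A and 0.3 M in B. Even tenfold enrichment within 0.35 nm would give only about 0.4 to 0.7 molecules per square nanometre, against roughly ten in a water monolayer. The liquids are also better matched than the mass fractions suggest. With ion-pair masses of about 422 and 226, both contain roughly one water molecule per 15 or 16 ion pairs. Concentration is therefore unlikely to distort the ratio appreciably.

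The other step I would examine is the denominator. In a small closed cell, adsorption drains water from the middle, so dividing by the nominal loading would understate enrichment. Your index uses bulk density, and taking that from the equilibrated cell centre accounts for the depletion.

With dilute, independent water molecules, the index is essentially the Boltzmann factor for transfer from the bulk into the interfacial layer. Hydrophilicity influences that transfer free energy, but you have stipulated equal attraction relative to each liquid's own bulk, so it cannot be counted a second time.

You should therefore expect approximately equal indices at the positive electrode, both above one for a net attraction. B will have roughly 1.5 times the absolute interfacial water density, because its bulk holds that much more per unit volume, but the liquids will tie in their tendency to concentrate water there.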